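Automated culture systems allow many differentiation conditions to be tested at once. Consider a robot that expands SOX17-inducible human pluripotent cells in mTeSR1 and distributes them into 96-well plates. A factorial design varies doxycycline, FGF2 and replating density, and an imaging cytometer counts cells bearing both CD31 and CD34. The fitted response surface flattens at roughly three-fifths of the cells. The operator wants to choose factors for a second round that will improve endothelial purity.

The next factor should be the expansion medium. Every well inherited the same mTeSR1 history, so the design could not reveal its cost, which may approach a third of all cells failing to convert unnecessarily. Further FGF2 offers little remedy. Grow one source culture in albumin-free E8 for about three passages and another in mTeSR1. Distribute both across each plate, induce identically and image on the same day. Adopt E8 for expansion if purity rises across independent runs. Local confirmation is necessary because support comes from one embryonic line, and the mechanism remains unidentified.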